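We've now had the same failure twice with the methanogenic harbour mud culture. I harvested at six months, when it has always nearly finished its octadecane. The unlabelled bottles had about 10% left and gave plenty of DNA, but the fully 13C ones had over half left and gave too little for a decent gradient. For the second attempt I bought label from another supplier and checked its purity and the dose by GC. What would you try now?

I'd keep the label you have, incubate longer and harvest by methane production. Methanogenic cultures can run months behind on fully 13C hexadecane, far more than ordinary isotope effects would suggest, and your octadecane is probably doing the same, though the mechanism is unknown. Two suppliers and your GC checks make impurity or dosing unlikely. The culture is degrading the label, and the low DNA yield fits less growth.

Measure methane every two weeks and harvest each set at the same conversion, around 80% of theoretical after subtracting blanks. Allow nine to twelve months, start with a larger, active inoculum, and add spare labelled bottles so you can test the yield from one first. If you can't monitor, stagger labelled harvests at roughly eight, ten and twelve months and controls at five, six and seven, then pair them by residual octadecane. Steepening methane curves would indicate a lag, while a steady shallow slope would mean slower growth. Coat both substrates onto the same support in the same way, since octadecane is solid below about 28 °C and surface area matters.

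In parallel, I'd try a 1:1 mix of labelled and unlabelled octadecane. It may run faster, but it roughly halves the density shift, so collect narrow fractions and compare against controls by qPCR or sequencing. If the fully labelled bottles plateau, that becomes your fallback.

Before waiting another year, try pooling any DNA left from the two labelled harvests. It may already be well labelled, and roughly 0.5 to 1 µg can be enough for a gradient read by qPCR. Bear in mind that your existing controls come from a later growth stage.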